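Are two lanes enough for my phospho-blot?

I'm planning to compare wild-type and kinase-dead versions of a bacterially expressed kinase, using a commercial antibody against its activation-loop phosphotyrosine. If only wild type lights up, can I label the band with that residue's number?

Your only negative control removes all autophosphorylation at once, so it cannot single out a residue. With truncated rat DYRK1A from bacteria, the phospho-HIPK2 (Tyr361) antibody used for Tyr321 still detects the Y321F mutant, which lacks that site. That isn't established for other pairings, so test yours.

Blot equal amounts of wild-type, kinase-dead and tyrosine-to-phenylalanine protein from your system together. If the site mutant exceeds kinase-dead background, regard the antibody as not site-specific. Disappearance supports specificity only if that mutant still autophosphorylates elsewhere. Meanwhile, label your band "tyrosine autophosphorylation".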